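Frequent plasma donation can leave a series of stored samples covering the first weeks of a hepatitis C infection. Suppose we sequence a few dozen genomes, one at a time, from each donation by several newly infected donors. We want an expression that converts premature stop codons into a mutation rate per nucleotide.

The standard estimator treats every observed stop as a fresh lethal mutation, which overcounts whenever copies share an origin. Let N genomes each offer T single-base substitutions that create a stop. If each substitution occurs at rate μ/3, we expect NTμ/3 new stops, so S observed stops give μ = 3S/(NT).

However, one stop can occupy several genomes across dates in acute hepatitis C. Could these be independent? Given one copy among a donor's n genomes, the chance of another is about (n − 1)u, where u is that substitution's rate. Taking n near 100 and u near one in 100,000 gives about one in a thousand. A single origin is thus the likelier reading.

That argument fails at editing hotspots, where u is large. Screen those out of both the count and T, and estimate their rate separately, joining copies only where ancestry supports it.

Now let K be the remaining distinct stops, each counted once per donor over all donations. This gives μ = 3K/(NT), probably still an overestimate because reverse transcription errors and singly sampled inherited stops survive merging. For these donors, report 3K/(NT) together with 3S/(NT) for the same sites.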